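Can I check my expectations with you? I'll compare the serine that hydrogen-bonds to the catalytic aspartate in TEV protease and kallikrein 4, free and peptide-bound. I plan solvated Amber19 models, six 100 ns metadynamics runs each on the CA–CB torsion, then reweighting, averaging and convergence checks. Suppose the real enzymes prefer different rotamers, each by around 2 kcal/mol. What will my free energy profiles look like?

Let's imagine that all six runs agree, the reweighting is stable, and we still get the wrong rotamer. Convergence only tells us that we have sampled our model, so the first suspect is the force field. Fixed charges omit polarization and charge transfer in the serine–aspartate hydrogen bond. To reverse a preference, though, we need an error above 2 kcal/mol in the difference between rotamers. This is an ordinary hydrogen bond, with no bonds being made or broken, and much of its error should cancel as the hydroxyl swaps partners. A rough uncertainty of 1 kcal/mol is reasonable, enough to change the gaps but probably not their order.

Next, every replica inherits the same starting chemistry. A wrongly protonated catalytic histidine or aspartate, or an inactivating mutation left over from a crystal structure, could reshape the pocket without disturbing convergence. That could be large, but it is avoidable in routine setup, and nothing here suggests it has happened.

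Could we also be missing a slow motion that the torsion doesn't capture? The hydroxyl and nearby waters generally rearrange quickly compared with 100 ns, and a serine side chain needs little room to turn. With repeated crossings in each of six runs, we should sample the local states adequately. Larger loop movements could be missed, but we have no particular reason to think that they govern this preference.

So we should expect periodic profiles with up to three wells near the staggered angles, about −60°, +60° and 180°, separated by barriers of several kcal/mol. The deepest well should differ between TEV protease and kallikrein 4, matching each enzyme's real preference, with the next well roughly 1 to 3 kcal/mol higher. A gap of 2 kcal/mol means about a thirtyfold population ratio. Peptide binding may shift the depths and barriers, but we shouldn't interpret shifts of a few tenths.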